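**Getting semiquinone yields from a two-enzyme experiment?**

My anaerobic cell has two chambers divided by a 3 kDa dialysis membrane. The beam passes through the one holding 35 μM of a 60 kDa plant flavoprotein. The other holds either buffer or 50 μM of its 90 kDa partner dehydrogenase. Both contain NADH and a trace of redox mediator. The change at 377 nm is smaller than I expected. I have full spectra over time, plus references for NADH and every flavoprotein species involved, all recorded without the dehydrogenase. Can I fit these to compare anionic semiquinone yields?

**Best answer**

Yes, go ahead with the references you have.

With two proteins at similar concentrations, I would first ask whether they form a complex in the beam. Binding can reduce a semiquinone's absorbance while boosting its production, so a fit built on free protein can get the partner's influence wrong. You would then need to add the partner to ready-made semiquinone to measure the optical change, and obtain both yields by calibrated electron paramagnetic resonance. That warning rests on a single protein pair, but it is worth checking when contact is possible.

Your membrane settles the matter. Neither protein can cross a 3 kDa cutoff, so they exchange electrons only through small molecules and never touch.

Here is how I would process the data:

1. Subtract the cell and buffer baseline, and keep only readings within the instrument's linear range.

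2. Assemble references for oxidized flavoprotein, semiquinone, hydroquinone and NADH. Add the hydroquinone–NAD⁺ charge-transfer complex if you see its broad band near 650 nm, and the mediator if it absorbs appreciably. The dehydrogenase is outside the beam and needs no term.

3. At each time, solve A(λ) = l Σ εᵢ(λ)cᵢ by least squares, where l is the path length and the concentrations cannot be negative.

4. Look for systematic residuals, and verify that the flavin species total about 35 μM, assuming one flavin per protein.

5. Divide semiquinone by total flavin. Compare the dehydrogenase and buffer runs at matching times, using repeats to estimate uncertainty.

The modest change at 377 nm is no reason to distrust this. NADH consumption and hydroquinone formation both pull that reading down as semiquinone pushes it up, and the full fit separates those contributions. Just avoid treating the time course as intrinsic enzyme kinetics, because diffusion through the membrane may set the pace.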